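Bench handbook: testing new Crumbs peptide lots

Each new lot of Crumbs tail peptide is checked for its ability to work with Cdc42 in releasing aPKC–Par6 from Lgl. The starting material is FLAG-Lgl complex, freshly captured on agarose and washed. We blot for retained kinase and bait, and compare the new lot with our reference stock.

1. Preload beads with 10 µM ADP in buffer containing 10 mM MgCl2, trying 10–15 minutes. Washed kinase acts mostly empty, so ATP would otherwise bypass the ADP release that regulators apparently accelerate, letting poor lots pass.
2. Add regulators, then immediately 100 µM ATP, at 16 °C. Cold and modest ATP keep release measurable.
3. Sample over 15 minutes and compare initial rates, because endpoints can converge.
4. Run ATP alone with and without preloading, because occupancy is inferred and lot ranking is unvalidated. Loading should strongly suppress release.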